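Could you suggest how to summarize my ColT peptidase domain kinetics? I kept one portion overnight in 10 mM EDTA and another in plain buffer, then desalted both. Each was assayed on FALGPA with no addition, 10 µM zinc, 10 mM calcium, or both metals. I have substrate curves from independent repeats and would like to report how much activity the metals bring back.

Curves like these arise when a chelator removes metals and the emptied sites reload. Reloading can fail after overnight 1,10-phenanthroline, but you used EDTA, from which this domain recovers when given zinc and calcium together. Proceed normally.

Fit v = Vmax[S]/(Km + [S]) for each condition, and report each Vmax, with its uncertainty, as a percentage of the buffer-treated portion given both metals. Read a few-fold rise from a nonzero baseline as ordinary rescue. Findings vary among labs, so confirm that the rise appears in each repeat.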